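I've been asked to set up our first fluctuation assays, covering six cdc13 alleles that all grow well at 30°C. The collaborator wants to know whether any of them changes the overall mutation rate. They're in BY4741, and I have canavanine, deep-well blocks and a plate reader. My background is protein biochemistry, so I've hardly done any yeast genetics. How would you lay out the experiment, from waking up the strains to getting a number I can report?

I'd measure forward mutation to canavanine resistance, with CAN1 at two positions. BY4741's native CAN1 is only 33 kb from a telomere. Even cdc13 mutants that grow well can expose that region as hypermutable single-stranded DNA in some cells, so an increase there may be only local. For each allele and the parent, also build a strain with native CAN1 deleted and reinserted well over 90 kb from any telomere.

You grow many parallel cultures from tiny inocula and estimate the rate from the distribution of resistant colonies. Include the matched CDC13 parent in every run and, if available, an msh2 deletion as a positive control. Pilot the parent first.

- Streak frozen stocks on YPD and grow for three to five days at 23°C to limit uncapping. If the alleles are on plasmids, maintain selection throughout.
- Pour synthetic complete plates lacking arginine, adding filter-sterilized canavanine to 60 mg/L after cooling. Arginine competes for uptake, so YPD won't work.
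- Grow an overnight from a single colony at 23°C, then dilute to about 1,000 cells/mL in synthetic complete medium. An OD600 of 1 is roughly 10 to 30 million cells/mL in a cuvette.
- Dispense 24 cultures of 0.5 mL per strain. Shake under breathable seals at 30°C for two to three days, until saturated.
- Resuspend thoroughly. From six wells per strain, dilute a 10 µL sample 100,000-fold and plate 200 µL on YPD for viable counts. OD won't do here, because cdc13 mutants can differ in size and viability.
- Pellet each culture, wash in water, and spread all of it on its own well-dried canavanine plate. Count all plates after four to five days at 23°C, using a consistent size cutoff.

Enter the counts, including zeros and jackpots, into rSalvador or FALCOR for a maximum likelihood estimate of m, the mutations per culture. Divide m by viable cells per culture and report mutations per cell division, with 95% confidence intervals and fold change over the parent. Expect wild type near 2 to 4 per 10 million divisions.

Repeat on another day with independent isolates. Compare rates using rSalvador's likelihood ratio test, correcting for twelve comparisons. This should resolve changes of about twofold, while subtler effects need 48 or more cultures.

Report both positions, using the internal one to judge the overall rate. Tell your collaborator that CAN1 mainly reports point mutations and small indels, though the native copy can also be lost with the chromosome end. Chromosome rearrangements need a dedicated reporter strain.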